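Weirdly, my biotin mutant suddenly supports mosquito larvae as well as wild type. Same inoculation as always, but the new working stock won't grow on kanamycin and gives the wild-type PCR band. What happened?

Your new working stock is almost certainly wild type, probably from a swapped tube, a mislabeled plate or picking the wrong colony. That explains the kanamycin sensitivity, the PCR band and the normal larvae. A suppressor would keep the cassette, and a true deletion can't revert. The exception is a single-crossover insertion, which can loop out without selection and restore the gene.

1. Set the working stock aside and streak the earliest frozen mutant stock on plates with and without kanamycin, alongside wild type.
2. Test several resistant colonies with flanking primers, including wild-type and no-template controls. You want only the mutant band.
3. Confirm that they need biotin, using washed cells in minimal medium with and without it. Passage twice, because traces of carried-over biotin can support growth.
4. Freeze fresh aliquots from one verified colony, grow starters with kanamycin, and wash the cells before inoculating larvae.

If the original stock is mixed, purify it on kanamycin. If nothing grows, plate a heavier sample with biotin added, then try another archived copy or remake the mutant. A single-crossover strain is best rebuilt as a deletion.

Repeat any experiments that used the new stock, and check your wild-type tube on kanamycin in case the two were swapped. Your earlier results should stand if the original stock checks out.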